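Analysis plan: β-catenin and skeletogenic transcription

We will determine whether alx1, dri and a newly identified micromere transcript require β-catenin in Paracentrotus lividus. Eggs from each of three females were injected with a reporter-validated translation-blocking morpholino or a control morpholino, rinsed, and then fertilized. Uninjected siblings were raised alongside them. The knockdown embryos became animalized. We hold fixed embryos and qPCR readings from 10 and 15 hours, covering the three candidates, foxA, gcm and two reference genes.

Unchanged skeletogenic expression can mislead when a morpholino arrives after fertilization, because about 20 minutes of β-catenin translation can activate these genes even in embryos that later become animalized. Here the morpholino was inside the eggs before they were fertilized, so that opening burst was covered. The standard comparison of knockdown with control answers our question, and no additional injection schedule is needed.

1. We will inspect melt curves, blank wells and technical replicates, and confirm that both reference genes are stable across treatments.
2. We will compare control-injected embryos with uninjected siblings to identify effects of injection itself.
3. For each sample, we will subtract the mean reference Ct from the target Ct to obtain ΔCt. Subtracting the ΔCt of the matching control-injected sample gives ΔΔCt. Provided amplification efficiencies are near 100%, fold change is 2^(−ΔΔCt).
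4. We will treat each female as one biological replicate and show the individual fold changes with their geometric mean.
5. We will require foxA and gcm to decline more than twofold as evidence of an effective knockdown in each batch.
6. We will call a candidate dependent if it consistently falls below half of its control level. A candidate that stays within twofold will be reported as showing no substantial dependence at that stage, with smaller effects left open.
7. We will analyze the stages separately. A reduction at 10 hours will indicate impaired activation, whereas one appearing only at 15 hours will point to impaired maintenance.
8. We will examine the fixed embryos by in situ hybridization for changes in the number or position of expressing cells that whole-embryo measurements could miss.

The report will state which candidates require β-catenin at each stage. These measurements do not distinguish direct regulation from regulation through an intermediate gene.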